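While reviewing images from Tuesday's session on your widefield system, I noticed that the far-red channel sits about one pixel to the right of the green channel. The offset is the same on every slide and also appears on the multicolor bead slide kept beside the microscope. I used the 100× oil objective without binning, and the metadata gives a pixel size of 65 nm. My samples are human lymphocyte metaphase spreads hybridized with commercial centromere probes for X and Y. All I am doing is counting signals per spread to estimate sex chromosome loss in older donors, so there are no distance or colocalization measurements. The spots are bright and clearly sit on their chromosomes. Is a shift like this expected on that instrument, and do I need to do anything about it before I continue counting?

Yes, a shift of that size is normal for a widefield system, and you can carry on counting without correcting it. One pixel is 65 nm, well below the roughly 250 to 300 nm resolution of that objective in far-red, and tiny compared with a chromosome. It cannot create or hide a signal, or move one onto another chromosome.

The same offset on the beads shows that it comes from the optics and not your preparations. The usual sources are slight alignment differences between filter sets and residual chromatic aberration. Just note it in your records. If you want a tidier overlay for a figure, move the far-red channel one pixel left on a copy, using Translate in Fiji, and mention that in the methods. Full registration against the beads would only be worthwhile if you later measured distances or colocalization.

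For estimating chromosome loss, your scoring rules will matter more:

- Count all the chromosomes in any spread missing an X or Y signal. A total of 45 supports true loss, 46 suggests failed hybridization, and several missing chromosomes suggest a broken spread.
- Check the individual channels before calling a signal absent, since a dim spot is easy to miss in the overlay.
- Score blind to donor age, with the same criteria for accepting spreads throughout.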